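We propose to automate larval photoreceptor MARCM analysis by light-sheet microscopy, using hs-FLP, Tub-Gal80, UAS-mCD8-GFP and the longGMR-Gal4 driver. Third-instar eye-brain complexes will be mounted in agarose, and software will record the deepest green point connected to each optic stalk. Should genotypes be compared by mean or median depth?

Review: Both summaries presume that everything nominally silenced is invisible. Suppression often leaves a remainder, which is then misattributed. A supposed null of the fly receptor Draper retains some protein, probably explaining neuronal pruning that seemed to require another receptor. Here, one deep fibre escaping Gal80 could set the maximum in every genotype, concealing mutant axons that stop short.

With standard GMR-Gal4, Bolwig's nerve is GFP-positive despite Tub-Gal80, for reasons unknown, and runs through the stalk into the brain without any clone. I suspect the same with your driver. Image unshocked larvae of the full genotype first. If the bundle appears, mask it in every stack and measure only axons traceable to green disc cell bodies. Choose your statistic once clone-free samples return no axons.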